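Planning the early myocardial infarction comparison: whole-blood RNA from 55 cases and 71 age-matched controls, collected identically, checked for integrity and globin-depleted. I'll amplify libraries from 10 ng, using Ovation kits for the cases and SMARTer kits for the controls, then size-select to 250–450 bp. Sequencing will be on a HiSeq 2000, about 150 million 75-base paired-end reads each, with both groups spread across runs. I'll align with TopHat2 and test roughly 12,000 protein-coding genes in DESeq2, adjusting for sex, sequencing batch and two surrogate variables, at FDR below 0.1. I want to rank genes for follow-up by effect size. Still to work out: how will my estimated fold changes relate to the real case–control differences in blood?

I'm asking what DESeq2 needs from these libraries. Its normalisation suits samples prepared alike, where each gene's capture efficiency is the same in both groups and cancels in the ratio. Here every case gets Ovation and every control gets SMARTer. Their priming and amplification differ, so recovery varies with transcript length, GC content and polyadenylation. Size factors remove an overall scale difference but leave those gene-specific biases.

Could they be small enough to ignore? I'd roughly expect twofold or larger kit effects for many genes, whereas real blood differences are probably mostly tens of percent. Greater depth only measures the bias more precisely.

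Could adjustment rescue it? Spreading samples across runs handles sequencing effects, but kit is identical to case status. Surrogate variables cannot separate them, and a kit term would make the model unidentifiable.

Each estimated log fold change will therefore be the real difference plus a gene-specific kit effect that often dominates and can reverse the sign. I'd expect thousands of significant genes, ranked mainly by chemistry. I should use one kit for everyone, mixing cases and controls within preparation batches, or randomise both kits across both groups and include kit in the model.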